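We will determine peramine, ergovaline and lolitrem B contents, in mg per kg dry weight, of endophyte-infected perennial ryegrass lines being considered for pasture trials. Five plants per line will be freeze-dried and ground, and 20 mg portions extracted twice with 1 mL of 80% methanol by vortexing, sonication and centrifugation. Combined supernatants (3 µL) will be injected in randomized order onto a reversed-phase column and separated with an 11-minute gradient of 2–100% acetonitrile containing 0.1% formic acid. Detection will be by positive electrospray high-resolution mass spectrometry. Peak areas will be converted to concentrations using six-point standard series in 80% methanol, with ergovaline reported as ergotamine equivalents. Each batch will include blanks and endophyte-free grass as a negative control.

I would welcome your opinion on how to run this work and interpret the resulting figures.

Imagine a line passes as low in toxins, then causes staggers in grazing stock, although your blanks were clean and your curves linear. Those checks exclude contamination and show that standards behave in solvent. None shows that a known amount in grass gives the right answer.

The likeliest hidden error is ionization. Your crude extract carries salts, sugars and phenolics early in a short gradient, and lipids and pigments late, near lolitrem B. These compete with the alkaloids in the electrospray but are absent from your standards. The small injection and roughly 10 mg/mL extract help, but errors of tens of percent, possibly twofold, remain plausible, usually downwards. High mass resolution cannot correct this. With 50% suppression, lolitrem B at 2 mg/kg, around the level associated with staggers, would read as 1 mg/kg.

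Incomplete extraction of lipophilic lolitrem B would be equally invisible and add to the underestimate, although extracting twice should limit it.

As planned, your figures support a provisional ranking for each compound, but not absolute contents or safety decisions. Prepare standards in your endophyte-free extract and compare their slopes with the solvent curves. Spike extracts from several lines to check that one matrix represents them all, and use labelled internal standards where available. Assess recovery by spiking powder and re-extracting some pellets. Keep ergovaline labelled as ergotamine equivalents, since the two can differ in response and suppression, and confirm borderline lines against authentic ergovaline before grazing trials.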